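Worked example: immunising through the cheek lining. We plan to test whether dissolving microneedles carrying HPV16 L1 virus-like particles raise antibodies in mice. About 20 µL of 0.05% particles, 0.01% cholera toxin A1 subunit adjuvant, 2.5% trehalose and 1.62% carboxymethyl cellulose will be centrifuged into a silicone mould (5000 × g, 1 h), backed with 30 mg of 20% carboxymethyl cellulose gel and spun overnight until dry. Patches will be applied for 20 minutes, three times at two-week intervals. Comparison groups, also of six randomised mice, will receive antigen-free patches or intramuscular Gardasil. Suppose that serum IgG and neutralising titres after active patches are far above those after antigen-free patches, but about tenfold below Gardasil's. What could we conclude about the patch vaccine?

Let's begin with what goes into the mould. Twenty microlitres at 0.05% gives us 10 µg of particles, alongside 2 µg of adjuvant. The needle cavities probably hold only a small part of that volume, so some antigen may dry into the backing, and some will be lost to saliva. We should treat 10 µg as the amount loaded, with the delivered dose possibly several times lower. That could explain a good part of the gap with Gardasil, but it cannot create a response, and such losses are part of how this patch performs.

Next we ask whether overnight drying could wreck the particles. Damaged L1 can still raise binding IgG, so an ELISA alone would leave room for doubt. However, strong HPV neutralisation depends largely on conformational epitopes, and we have neutralising titres far above the controls. Enough correctly folded antigen evidently survived, as we might expect with trehalose present. The antigen-free patches also show that puncture and patch materials do not explain the result.

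We can therefore conclude that the patch vaccine, applied to the cheek lining on this schedule, raises systemic HPV16-neutralising antibodies in mice, at titres about tenfold below those from the Gardasil regimen used. This compares two complete preparations that differ in dose, adjuvant and route, so it does not tell us which difference causes the gap, or whether the needles and the toxin subunit are each necessary. Measuring residual L1 in used patches would help us improve delivery, while claims about mucosal immunity or protection would need their own measurements.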